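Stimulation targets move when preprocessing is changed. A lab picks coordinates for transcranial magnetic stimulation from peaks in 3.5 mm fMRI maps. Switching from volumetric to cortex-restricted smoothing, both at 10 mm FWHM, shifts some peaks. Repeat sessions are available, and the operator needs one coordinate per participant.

Accepting the new targets as anatomically truer could mistake lighter smoothing for better localization. On coarse grids, restricted kernels average far fewer voxels at identical FWHM.

Smooth repeated unit-variance white noise through each participant's pipeline and compute N = 1/output variance. Narrow the volumetric Gaussian until its median gray matter N matches the restricted kernel's, then check real residual variance. Score both, plus unsmoothed maps, against the independent session before choosing peaks. Only an advantage at matched N supports the anatomical explanation. If unsmoothed maps agree best, both filters are degrading agreement.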